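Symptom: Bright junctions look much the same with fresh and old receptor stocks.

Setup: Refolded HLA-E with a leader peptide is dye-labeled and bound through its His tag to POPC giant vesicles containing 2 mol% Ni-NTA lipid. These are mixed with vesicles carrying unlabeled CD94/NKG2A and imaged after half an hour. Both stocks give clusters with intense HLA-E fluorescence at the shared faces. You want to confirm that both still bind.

Image the HLA-E vesicles without receptor, keeping the loading unchanged. Refolded, labeled class I MHC can produce adhesion and bright junctions unaided, making an inactive stock look functional. Evidence is limited to one laboratory, so test your own complex.

Divide the mean junction intensity by the sum of both free-membrane means, all background-subtracted, across three preparations. A ratio above 1, with a lipid dye near 1, indicates self-binding. With that baseline recorded, add a distinguishing lipid dye to the receptor vesicles and judge each stock only at HLA-E–receptor junctions.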